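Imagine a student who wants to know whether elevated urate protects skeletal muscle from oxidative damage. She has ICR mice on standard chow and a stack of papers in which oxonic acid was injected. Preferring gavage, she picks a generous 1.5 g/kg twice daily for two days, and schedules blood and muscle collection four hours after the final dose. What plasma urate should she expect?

She should expect about what her saline controls show. A large oral dose feels like a guarantee, but uricase inhibition appears incomplete on this schedule, and injection results are a poor guide. If she adds the precursor inosine at 1.5 g/kg each time, she can expect roughly 120 µM, barely the bottom of the normal human range.

Does she always need a precursor? No. Male Kunming mice can develop raised urate, together with injured kidneys, on oral potassium oxonate alone at 250 mg/kg daily for seven days. Strain, dose, duration and assay all differ, so we cannot credit any single factor.

The evidence is thin and varies by laboratory, which is why she must test her own regimen first. She runs saline, inhibitor, inosine and the combination, and samples at about one, two, four and eight hours to separate a missed peak from no effect. Later, she compares the combination with inhibitor alone, using the inosine group to spot precursor effects. She also measures muscle urate, because plasma can rise while tissue stays unchanged.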